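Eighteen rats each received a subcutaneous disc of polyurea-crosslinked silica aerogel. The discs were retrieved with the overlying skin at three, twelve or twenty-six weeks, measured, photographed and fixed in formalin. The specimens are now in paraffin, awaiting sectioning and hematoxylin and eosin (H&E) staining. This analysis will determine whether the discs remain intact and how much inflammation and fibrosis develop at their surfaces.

**Preparation.** All sections will be cut at 5 µm and mounted on glass coated with egg albumin. The aerogel withstands processing and cutting, but readily lifts off poly-L-lysine, silane and Superfrost slides early in staining. The resulting gap would mimic resorption, and cells lost with the disc could make inflammation appear milder. Albumin retains the material through H&E and coverslipping.

**Verification.** Because evidence for this coating is limited, one trial section and one section of unimplanted aerogel will precede the batch. We will inspect both before dewaxing and after coverslipping. Absence at the first inspection will prompt a review of cutting and transfer, while loss between inspections will count as failed adhesion. We will cut spares from every block.

**Scoring.** The scorer will know the coating and will use the unimplanted material to recognize background staining and knife striations. Gaps will be compared with retrieval photographs and the affected blocks recut onto albumin. Where recutting is impossible, surrounding tissue will be scored, with the disc area and any disrupted interface marked not assessable. A gap alone will never count as degradation.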